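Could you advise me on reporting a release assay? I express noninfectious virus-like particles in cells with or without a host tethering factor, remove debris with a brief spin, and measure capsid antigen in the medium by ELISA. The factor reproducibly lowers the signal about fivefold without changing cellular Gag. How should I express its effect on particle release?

Pellet the particles before comparing conditions, using equal volumes at 23,000 g for three hours. Your restricted sample may contain mostly free capsid, which escapes tethering yet registers in the ELISA, so fivefold could be hiding twentyfold or more.

Measure input, pellet and leftover antigen, confirm that the amounts balance, and report the permissive-to-restricted pellet ratio, adjusted for cellular Gag. Labs disagree about this gap, so check whether the share that pellets actually differs between your conditions. Meanwhile, describe fivefold as an antigen change and a likely minimum for the particle effect.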